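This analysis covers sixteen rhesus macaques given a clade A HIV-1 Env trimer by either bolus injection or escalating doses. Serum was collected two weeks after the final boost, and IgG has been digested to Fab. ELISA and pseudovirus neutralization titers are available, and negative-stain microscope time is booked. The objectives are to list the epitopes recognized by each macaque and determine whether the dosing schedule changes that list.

Map every macaque on both the immunogen and a related heterologous trimer, and combine the maps before comparing schedules. The immunogen alone can leave antibodies undetected, especially at conserved gp41 sites, so a difference in visibility could be mistaken for a difference in what each schedule elicits.

1. We will select a stable, native-like trimer that no animal received, favoring one that binds the sera in ELISA and conserves the fusion-peptide and gp41-glycan sites. A clade A candidate with roughly 85% amino acid similarity is a reasonable starting point, although the optimum is unknown.
2. We will divide each Fab preparation between separate reactions, each containing 15 µg of one trimer and 0.5 mg Fab. Overnight incubation will be followed by size exclusion and imaging. Both arms will have identical probes and conditions and similar particle counts.
3. We will tabulate epitopes and trimer disassembly by animal and probe. The primary outcome will be the minimum repertoire, defined as all epitopes seen on either trimer. The immunogen remains necessary because the second probe may miss apex and other gp120 responses.
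4. We will compare schedules on each probe and on the combined repertoire. A difference that vanishes with the second probe may reflect dominance or detectability and will not be reported as failure to elicit antibodies.
5. Sera that neutralize another strain will also be mapped on that strain's trimer. This may not reveal the neutralizing antibodies, and any assignments will be tested with mutant pseudoviruses.
6. We will check important negatives by competition or epitope-mutant binding and label them "not detected with these probes."

Support for this design is limited, so we assume no particular miss rate. Where maps disagree, we will repeat the immunogen complex to assess sampling variation. If the second probe adds epitopes, we will consider a third.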